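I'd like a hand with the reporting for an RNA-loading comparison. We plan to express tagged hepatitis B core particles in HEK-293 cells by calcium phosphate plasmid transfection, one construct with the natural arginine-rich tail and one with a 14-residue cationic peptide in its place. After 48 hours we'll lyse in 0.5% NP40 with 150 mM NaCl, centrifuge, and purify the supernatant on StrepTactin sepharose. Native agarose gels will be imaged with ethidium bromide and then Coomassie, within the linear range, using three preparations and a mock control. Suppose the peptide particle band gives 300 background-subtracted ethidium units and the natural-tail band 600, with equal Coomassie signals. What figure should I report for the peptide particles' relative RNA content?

With equal Coomassie signals, my starting figure is 300 divided by 600, or 0.5. I want to check that both stains mean much the same thing for the two particles.

Ethidium also stains DNA, and transfection supplies plenty of plasmid. However, mild NP40 lysis leaves most chromatin in the nuclei that are spun out, affinity purification removes free nucleic acid, and I'm measuring only signal that migrates with the capsid. Cores assembled without viral polymerase package predominantly RNA. For the true RNA contents to be equal, DNA would have to supply at least half of the natural-tail signal, which seems unlikely. The mock can't exclude DNA bound to particles, but DNase and RNase digestion of extracted material would confirm the identity if needed.

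Next I wonder whether Coomassie cancels, since it favours basic residues and the tails differ. The shared assembly domain makes up over 80% of each protein, and the replacement is also cationic, which limits the mismatch. Still, I'd roughly estimate that the shorter subunit could bind 10–25% less dye. Equal staining would then mean somewhat more peptide particles, bringing the per-particle ratio to about 0.38–0.45. That affects precision but leaves the roughly twofold difference standing.

Ethidium response could also differ, because cationic tails compete with the dye for RNA. Both samples hold RNA against basic residues inside the same porous shell, so I'd expect much of that effect to cancel. Erasing the difference would require the shorter peptide to suppress fluorescence twice as strongly as the natural tail, and I see no reason to expect that.

I would report about 50% of the natural-tail particles' RNA content, described as ethidium fluorescence normalised to Coomassie staining, with the spread across the three preparations. That is a reasonable relative estimate, though it isn't an exact count of nucleotides per capsid.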